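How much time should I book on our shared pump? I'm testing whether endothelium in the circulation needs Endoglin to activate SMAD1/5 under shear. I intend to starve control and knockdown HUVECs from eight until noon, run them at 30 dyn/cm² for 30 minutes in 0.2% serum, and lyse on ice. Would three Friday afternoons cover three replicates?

That timetable takes one early look at deprived cells to represent continuously supplied ones. Deprivation can inflate the importance of whatever helps scavenge the missing material, and an early look misses adaptation. Low serum leaves little BMP9/10, which probably explains why Endoglin, their co-receptor, looks necessary. Your Fridays would reproducibly overstate its role.

The acute defect in 0.2% serum is undetectable in 20%, and after 24 hours in 20% the knockdown gives excess pSMAD1/5. So build the booking around unstarved cells in 20% serum, with matching static controls and harvests at 30 minutes and 24 hours. Before the long run, allow an hour at 2.5 dyn/cm², then 30 minutes each at 5, 10 and 20. Reserve two consecutive days per replicate, including the night, and fit the short runs in first.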